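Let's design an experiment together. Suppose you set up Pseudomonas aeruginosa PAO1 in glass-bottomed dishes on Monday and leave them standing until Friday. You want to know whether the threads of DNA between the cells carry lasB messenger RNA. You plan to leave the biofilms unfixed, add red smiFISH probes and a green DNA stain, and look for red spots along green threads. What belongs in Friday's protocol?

Your instinct will be to protect those threads. Keep them intact, though, and you will see no red on them at all. In a mature static PAO1 biofilm, the lasB probes label the threads once you have partly digested them.

Won't that destroy what you came to see? At the right dose, the threads stay visible, while probe intensity climbs as much as fivefold or so. So write this down for Friday: DNase I, 0.05 to 0.1 milligrams per millilitre, thirty minutes, 37°C. Digest first, rinse, and then hybridise.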